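A red cell pharmacologist would expect a drug that works within minutes in saline to work promptly in culture medium. Yet the channel activator Yoda1 takes about six hours to dehydrate the cells detectably in RPMI medium, probably because there is less calcium. Sampled on the saline schedule, it looks useless.

My other reading concerns horses. Their stimulated white cells release oxidants, measured as light, with a peak near 55 minutes, much later than reported for pigs or deer. Nobody knows why, but a half-hour recording makes them look weak. In both cases, a borrowed timetable turns lateness into apparent inability.

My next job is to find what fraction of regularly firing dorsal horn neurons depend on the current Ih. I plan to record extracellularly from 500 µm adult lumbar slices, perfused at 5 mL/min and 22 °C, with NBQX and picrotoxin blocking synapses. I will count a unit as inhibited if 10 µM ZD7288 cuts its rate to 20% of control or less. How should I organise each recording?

I too will be scoring failures at a moment of my choosing, and anything still on its way will count as absent. The familiar 10–20 minute exposure comes from thinner, warmer slices, which are my equivalent of the saline or the pig. In tissue like mine, nearly complete block can take 70–90 minutes, probably in part because the drug reaches deep cells slowly. Reading early would put dependent neurons in my resistant column.

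With horse blood, I could watch the signal turn over. Watching firing settle won't do, because a neuron can fire steadily through partial block. Since the timing rests on very few cells, I will voltage-clamp some at my own depth, temperature and flow, and see when block of Ih levels off near completion. Unless that says otherwise, I will record ten minutes of baseline and thirty in synaptic blockers, taking the last five as control. Then I will add ZD7288 for 90 minutes and measure firing in the final five.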